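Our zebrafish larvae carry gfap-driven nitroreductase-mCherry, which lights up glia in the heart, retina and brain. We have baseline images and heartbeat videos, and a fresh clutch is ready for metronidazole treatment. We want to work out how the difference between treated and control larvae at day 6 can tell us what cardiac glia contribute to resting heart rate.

Attributing that difference to cardiac glia after bathing would overlook ablated brain glia. Killing requires both enzyme and drug. Since these organs share the enzyme, selectivity must come from exposure. Venous blood reaches the heart first, so inject metronidazole into the caudal vein.

Injected concentration × injected volume / body volume describes exposure after mixing, whereas the heart meets the bolus beforehand. Nervous tissue, although permeable, may then receive too little. This explanation remains unmeasured, so calculate 1 − treated mean / vehicle mean from background-subtracted mCherry in each organ. Expect clear cardiac loss with little retinal change.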